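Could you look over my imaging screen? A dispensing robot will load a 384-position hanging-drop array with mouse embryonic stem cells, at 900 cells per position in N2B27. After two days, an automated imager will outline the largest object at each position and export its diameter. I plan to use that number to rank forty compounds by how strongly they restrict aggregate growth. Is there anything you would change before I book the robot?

Mouse embryonic stem cells at about this seeding form several unequal aggregates in ordinary N2B27 hanging drops, although they form just one with serum and LIF. Your array's drop shape could alter that, so check it. If it happens there too, the largest object represents only part of the culture, and a compound that increases the number of aggregates could look like a growth inhibitor.

Load a few control rows and photograph about ten intact drops at 48 hours. Count and measure every aggregate, with the debris filter low enough to keep small ones. If each drop holds one, keep the array.

If they hold several, your best bet is to dispense a counted suspension into non-adherent, round-bottomed 96-well plates, which give one aggregate per well in N2B27. Wells are not proven better or more uniform in a matched comparison, so measure the spread of control diameters before setting a hit threshold.

Have the imager export every aggregate, and book the full screen once those photographs have settled which plate to use.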